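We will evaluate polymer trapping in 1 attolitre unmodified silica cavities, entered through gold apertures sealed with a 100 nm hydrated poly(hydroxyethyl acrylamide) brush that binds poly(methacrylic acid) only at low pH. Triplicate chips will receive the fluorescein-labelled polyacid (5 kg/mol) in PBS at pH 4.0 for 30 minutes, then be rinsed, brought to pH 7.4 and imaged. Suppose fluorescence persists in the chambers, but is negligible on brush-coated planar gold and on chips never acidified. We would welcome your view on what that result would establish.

I first ask whether planar gold is a fair comparison, since gold quenches nearby fluorophores and might conceal polymer left in the brush. Strong quenching extends only roughly 10 nm, however, while the brush is 100 nm thick. Nearly all the residual polymer would have to lie against the metal to be hidden, which is unlikely once ionisation has removed its binding. Fluorescein is much dimmer in acid, but the comparisons are made at pH 7.4, so that effect cancels.

The planar control also lacks silica, so could the chambers simply have polymer stuck to their walls? Some hydrogen bonding is conceivable at pH 4.0, but at 7.4 both the polyacid and bare silica are negatively charged, and a short chain should desorb. Adsorption would have to hold most of the signal against that repulsion, which I doubt. The dark, never-acidified chips also argue against ordinary leakage or background fluorescence.

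I would take the result as good evidence of pH-controlled trapping: the polyacid crosses the brush while it can bind, then stays in the cavities when neutralisation makes the brush a barrier. It establishes retention over the time observed. The chains are most likely dissolved inside, although these images would not directly measure their mobility.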